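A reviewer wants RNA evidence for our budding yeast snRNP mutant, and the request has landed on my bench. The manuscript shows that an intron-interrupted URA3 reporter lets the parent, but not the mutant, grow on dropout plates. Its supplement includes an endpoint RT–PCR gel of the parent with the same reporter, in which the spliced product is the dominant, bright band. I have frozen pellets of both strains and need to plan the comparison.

Do I need any cloning? I would if the parent were living on a trickle of spliced message, because selection can separate strains whose products are both too scarce for a gel. But the supplement shows abundant spliced RNA from this construct, so a loss should be visible. The pellets will do. I will extract them together, remove DNA, and amplify across the intron from equal inputs, stopping before saturation and including controls without reverse transcriptase. Comparing spliced and unspliced bands between the strains will answer the reviewer.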